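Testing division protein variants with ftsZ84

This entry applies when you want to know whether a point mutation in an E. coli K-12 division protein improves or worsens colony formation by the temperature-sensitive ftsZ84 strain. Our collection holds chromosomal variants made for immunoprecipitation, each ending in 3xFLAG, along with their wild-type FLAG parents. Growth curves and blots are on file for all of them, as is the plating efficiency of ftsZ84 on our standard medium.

The usual approach is to transduce ftsZ84 into the stored variant and its FLAG parent, but that comparison cannot exclude effects that need both tag and mutation. Such effects can make a suppressor look like an enhancer.

1. Before combining anything, rebuild the variant without FLAG. Insert a counterselectable cassette at the native locus and replace it with a fragment bearing only the mutation, supplying a temporary complementing copy if the gene is essential. This step matters most, because it makes the result attributable to the substitution.
2. Sequence through the gene and its stop codon, and retest the variant's known defect, because replacement can be incomplete.
3. Introduce ftsZ84 at 30°C and keep several genotyped isolates, since spontaneous suppressors can arise.
4. Spot tenfold dilutions beside both single mutants, below and above the ftsZ84 growth limit, to reveal either direction of change.
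5. If results conflict with older work, compare wild type and variant with and without FLAG. Reversal is supported by just one yeast allele, partly through unpublished work, so test before blaming the tag.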